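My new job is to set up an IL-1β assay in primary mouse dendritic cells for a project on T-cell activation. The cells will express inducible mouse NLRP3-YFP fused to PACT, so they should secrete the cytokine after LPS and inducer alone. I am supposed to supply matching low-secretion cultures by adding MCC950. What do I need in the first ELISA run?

The cytokine will come from NLRP3 that clusters and signals without a trigger. In immortalized mouse macrophages, this same fusion resists MCC950, so I need to check it in dendritic cells. A flat curve would not prove NACHT bypass.

I will titrate 0.1–10 µM MCC950 beside 1.56–6.25 µM CY-09, which suppresses the fusion in macrophages, at low and high induction. Drugs go in 30 minutes before LPS and inducer, and I will compare release with vehicle about 11 hours later. I will keep MCC950 if it inhibits, and otherwise take an effective CY-09 dose forward.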